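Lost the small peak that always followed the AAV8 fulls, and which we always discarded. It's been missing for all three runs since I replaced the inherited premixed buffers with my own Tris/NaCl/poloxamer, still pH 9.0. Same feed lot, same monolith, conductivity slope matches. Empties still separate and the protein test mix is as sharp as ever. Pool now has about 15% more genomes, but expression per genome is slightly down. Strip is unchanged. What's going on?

The small peak is most likely now eluting with your fulls because your buffers lack magnesium. More genomes, lower expression per genome and an unchanged strip all fit a less potent, genome-containing population joining the pool, probably capsids with their negatively charged VP1 N-terminus exposed.

With AAV8, these can form a separate late peak at 10 mM MgCl2 but largely merge with the fulls without it. Magnesium changes capsid selectivity without altering the conductivity slope, and a protein test mix could easily miss that. My next suspect would be a different buffering agent, such as bis-tris propane, or a small real pH difference, since Tris shifts about 0.03 units per degree.

Get the premix recipe and, if any is left, measure its pH beside yours at running temperature. Then run small loads with the old buffer, yours, and yours with 10 mM MgCl2 in both A and B, since the customary 2 mM may not be enough. Dilute the feed in magnesium-free A to keep loading conductivity low. If magnesium restores the peak and the pool loses its extra 15%, keep it in the recipe and go on discarding that peak. Otherwise, try 20 mM bis-tris propane, then pH 0.2 units either side.

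Failing that, use a shallower gradient, collect small fractions into neutralizing buffer, and cut the tail where expression per genome drops. Flag the three recent pools, because they aren't equivalent to earlier lots at matched genome dose. You can dilute and rerun them once the separation is back. CsCl won't clean them up, because these capsids band with normal fulls.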